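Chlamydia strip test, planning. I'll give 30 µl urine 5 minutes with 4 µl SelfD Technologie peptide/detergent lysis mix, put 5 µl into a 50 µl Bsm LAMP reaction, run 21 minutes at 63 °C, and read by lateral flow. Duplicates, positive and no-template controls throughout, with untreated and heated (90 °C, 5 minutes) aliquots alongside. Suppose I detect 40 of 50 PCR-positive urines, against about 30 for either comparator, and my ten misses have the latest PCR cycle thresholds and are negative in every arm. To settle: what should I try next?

The obvious reading is that lysis releases more target, and the remaining misses contain too little. Each reaction receives only about 4.4 µl of urine. Inhibitors could also cause failure in every arm, but if they were the main cause, I would expect some misses among urines with earlier cycle thresholds. Mine are the ten latest.

I'll next pellet about 1 ml of urine, resuspend in 30 µl and lyse as before. That gives up to roughly thirtyfold more input. I'll also compare 21 with 30 minutes of amplification, including PCR-negative urines to check specificity. Low target input is the reading that holds, so concentration comes first.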